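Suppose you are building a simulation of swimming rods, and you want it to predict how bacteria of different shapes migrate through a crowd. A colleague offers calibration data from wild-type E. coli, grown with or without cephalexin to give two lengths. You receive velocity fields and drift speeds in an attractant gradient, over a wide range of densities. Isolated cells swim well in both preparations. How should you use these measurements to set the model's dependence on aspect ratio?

Before fitting anything, find out whether the cells stick together. Cephalexin elongation can sharply increase aggregation through Antigen 43, the adhesin encoded by flu. Your model would absorb that stickiness into its shape parameters and carry it into every prediction. Clumps might raise correlations and lower drift, but the bias is too poorly known to subtract. Healthy isolated swimmers tell you nothing here, since sticking requires encounters. For the same reason, dividing by dilute values cannot rescue you.

So inspect both preparations under the microscope at the greatest density, after the longest recording time. If they stay dispersed, proceed. If Antigen 43 is clumping them, collect new data with both lengths in a Δflu strain. Verify that the untreated mutant matches its parent in collective motion and chemotaxis, and that the elongated mutant swims normally without clumping.

Now cover volume fractions from roughly 0.0005 to 0.1 at several chamber heights. Verify the gradient with dye, and measure density in the imaged region, because migration changes it.

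Fourier transform each velocity field and form E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), with A the image area. The high-density peak, q*, gives the vortex size, π/q*. Subtract the dilute value from E(q*) to obtain the collective amplitude.

Measure swimming speed v₀ at every density, as it can double. If you use differential dynamic microscopy, take the low-q plateau for long cells, since higher q reads too slow. Divide drift by the motile fraction and by v₀², then normalize to each length's own dilute value. Plot this against collective amplitude. A shared curve suggests that length acts through the flow.

These are your calibration targets. Do not force the model to make longer rods swirl harder. Dispersed cells of doubled length may swirl less, or equally in thin chambers, though the evidence is narrow and your own curves must decide.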